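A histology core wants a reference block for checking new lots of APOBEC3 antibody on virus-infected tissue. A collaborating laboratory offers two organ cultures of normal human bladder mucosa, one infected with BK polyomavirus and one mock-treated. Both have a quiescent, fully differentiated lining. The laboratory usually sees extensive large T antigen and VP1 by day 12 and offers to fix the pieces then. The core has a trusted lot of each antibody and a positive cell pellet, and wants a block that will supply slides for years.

**Question 1. Which fixation day should the core request, and why?**

It should request about day 21 for both pieces. In intact urothelium, viral proteins become widespread well before APOBEC3 is detectable. Even at two weeks, APOBEC3 may be confined to a rare spot where an infected cell is being expelled. It becomes widespread once lytic changes and extrusion are under way. A day 12 block could therefore make a good antibody look useless. Waiting should not exhaust the infected cells, which remain numerous at three weeks.

**Question 2. How should the core establish that the block is suitable?**

First, it should look for nuclear inclusions, dissolving nuclei and VP1-positive cells leaving an otherwise preserved surface. Second, it should use the trusted lots to co-label APOBEC3 and a viral protein at several depths, because the response is patchy. Third, it should compare infected cells, adjacent virus-negative cells and remote cells separately with the mock. Most positive cells should lack viral protein and lie around extrusion sites, so this pattern must not be dismissed as background. Finally, it should compare an APOBEC3A/B/G antibody with an APOBEC3A-specific one. Staining with the broad antibody alone points to APOBEC3B but is not proof. New lots can then be tested on sections adjacent to confirmed foci.

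**Question 3. What if the block contains viral proteins but no APOBEC3?**

The core should check the cell pellet to exclude staining failure. If the pellet stains and the tissue lacks extrusion, fixation was probably premature, and the next culture should run longer while its mock remains healthy. A largely destroyed lining calls for earlier fixation. Only late-stage foci with a working control make the negative convincing. The three-week guide rests on sparse evidence from ureter, so its use in bladder is an extrapolation that the core must check against the morphology.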